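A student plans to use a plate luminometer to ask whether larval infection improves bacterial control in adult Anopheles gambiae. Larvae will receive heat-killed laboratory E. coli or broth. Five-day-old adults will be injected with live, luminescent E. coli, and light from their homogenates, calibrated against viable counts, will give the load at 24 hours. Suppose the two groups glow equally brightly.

**1. Would this show that larval infection leaves adult immunity unchanged?**

No. It would speak only to that killed preparation. In this species, larval injection of heat-killed E. coli makes almost no difference to adult loads, yet live E. coli lowers them by approximately 60–80%. Reading light in place of colonies cannot recover an effect that the larval treatment never induced.

**2. Must the larval stimulus therefore be alive?**

No. Undegradable microspheres reduce adult loads by about 60%. Dead bacteria might fail because they are broken down and the stimulus needs to outlast metamorphosis, but one dose of cells unable to multiply might instead be too slight a stimulus.

**3. How should the student revise the experiment?**

She should inject early fourth instars in the mesothorax with 69 nL of live, nonluminescent E. coli in LB, about 34,000 colony-forming units. After the planned adult challenge, she should compare their calibrated loads with those of same-sex adults from broth-injected and untreated larvae. The heated group can stay as a comparison, while the live group supplies her answer.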